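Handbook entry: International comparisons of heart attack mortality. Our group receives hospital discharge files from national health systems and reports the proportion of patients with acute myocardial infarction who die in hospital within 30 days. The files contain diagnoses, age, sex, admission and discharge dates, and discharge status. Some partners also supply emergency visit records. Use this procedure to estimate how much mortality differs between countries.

1. Establish how each country bills a death soon after arrival. If it becomes an outpatient visit, it leaves no inpatient record, so identical diagnosis criteria favor that country.
2. Tabulate deaths by length of stay. The arrival day can account for a quarter or more, and a much smaller share suggests omissions.
3. Calculate D/N, inpatient deaths over inpatient cases, as the conventional reference.
4. Where early deaths are omitted, count emergency deaths without admission with infarction listed first, E, and calculate (D + E)/(N + E). Leave out onward transfers, who should be counted elsewhere, and people released alive, who probably had no infarction.
5. Without emergency records, instead remove all stays with identical admission and discharge dates in every country. Subtract their deaths from D, and both deaths and survivors from N. This aligns the populations but understates absolute mortality.
6. Standardize by age and sex, keep transfer rules fixed, and present conventional and aligned ratios together so readers see the effect of recording. A remaining gap does not prove poorer care, because severity and coding may also differ.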